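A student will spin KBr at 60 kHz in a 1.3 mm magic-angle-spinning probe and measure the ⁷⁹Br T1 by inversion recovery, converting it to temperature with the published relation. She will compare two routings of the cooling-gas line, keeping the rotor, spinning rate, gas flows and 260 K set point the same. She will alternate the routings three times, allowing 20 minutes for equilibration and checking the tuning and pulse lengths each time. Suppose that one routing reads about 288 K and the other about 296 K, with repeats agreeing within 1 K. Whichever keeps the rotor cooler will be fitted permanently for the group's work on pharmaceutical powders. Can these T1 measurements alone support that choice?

The choice requires only that T1 rank the two routings correctly by sample temperature.

Both readings lie well above the 260 K set point, but that point refers to the gas at the sensor. Friction at 60 kHz can warm a 1.3 mm rotor by several tens of kelvin, so offsets of 28 and 36 K are plausible.

Sensitivity comes next. Near room temperature, the ⁷⁹Br T1 is roughly 75 to 80 ms and varies approximately as the inverse square of temperature. An 8 K difference therefore changes it by about 5%, which is readily measured on the strong KBr signal and is eight times the repeat agreement. The upper reading is near the end of the usual calibration range, but the curve is smooth and monotonic, so a calibration error cannot reverse the order.

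Something other than temperature might change T1. However, relaxation is dominated by quadrupolar coupling to lattice vibrations, and any effect of spinning or packing is shared because the rotor and rate are the same. Tuning and pulse lengths are checked each time, and a few inversion-recovery pulses deposit negligible heat. Drift or incomplete equilibration is also a poor explanation for a gap that returns through three alternations with 20-minute waits.

The rotor will contain a temperature gradient, so each reading is a signal-weighted average. That average covers the same sample volume in both cases and is the relevant quantity for bulk powder. Pharmaceutical samples may reach different absolute temperatures, particularly under decoupling, but this additional heating should be similar for both routings and is not expected to reverse their order.

The T1 measurements alone are therefore sufficient. If the readings come out as supposed, the routing that gives about 288 K should be fitted.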